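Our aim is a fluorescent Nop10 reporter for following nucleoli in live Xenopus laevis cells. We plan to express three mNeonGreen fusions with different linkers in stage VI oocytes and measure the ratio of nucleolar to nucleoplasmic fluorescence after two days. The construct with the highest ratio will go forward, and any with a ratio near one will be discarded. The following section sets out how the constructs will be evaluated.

No construct will be discarded on its oocyte ratio alone. Bench experience is that tagged Nop10 enters the nucleus of full-grown oocytes but shows no detectable nucleolar accumulation, so ranking these ratios could amount to ranking noise.

Whether embryos solve this for Nop10 is unknown, so selection will begin with a direct comparison.

1. One mRNA batch per construct will go into both oocytes and embryos, together with a fibrillarin marker in another color.
2. Oocytes will receive 10 nL at 100 ng/μL. After 48 hours, their isolated nuclei will be imaged before and after 20 minutes in oocyte Ringer's solution (OR2), which lowers soluble background.
3. Embryos will receive a starting dose of 100–500 pg at the one- or two-cell stage and be imaged after gastrulation.
4. If neither system shows enrichment, we will blot for intact fusion and then try a smaller tag or the other terminus.

We will use oocytes if they show enrichment, and embryos if only they do. Linkers will be ranked only in a system where full-length Nop10 visibly accumulates.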